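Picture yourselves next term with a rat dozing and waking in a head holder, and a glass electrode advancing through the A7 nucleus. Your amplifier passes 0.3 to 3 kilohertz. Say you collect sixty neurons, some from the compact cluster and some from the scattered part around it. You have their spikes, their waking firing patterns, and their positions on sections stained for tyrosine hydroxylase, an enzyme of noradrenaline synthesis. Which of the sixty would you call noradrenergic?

Look at how late the trough comes. In rat A7, compact and scattered parts alike, the likely noradrenergic cells have a trough that lags out of proportion to the first phase. Their widths overlap their neighbors', and most lack the notch seen in the locus coeruleus, so those familiar criteria let you down.

Average each cell's spikes with the peak pointing up. Start the clock at onset, and read it when the peak returns to baseline and again at the trough. Divide the second reading by the first. Ordinary spikes should land near 1.5, and candidates above roughly 1.7. That boundary awaits independent confirmation, so cut at the gap in your own histogram, provided there is one. Some other neurons pass too, so insist on a position among stained cells. Steady waking firing near one hertz adds support.

A student asks, "What holds the trough back, and do we have to know?"

It could be the cells' ion channels, but that is a guess. The sorting depends only on the measured shape, so use the ratio together with the histology.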